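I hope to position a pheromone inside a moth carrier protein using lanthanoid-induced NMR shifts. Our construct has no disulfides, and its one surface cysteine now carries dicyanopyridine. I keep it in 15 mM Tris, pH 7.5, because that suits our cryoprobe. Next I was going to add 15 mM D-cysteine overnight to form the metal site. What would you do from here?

Raise both the salt and the D-cysteine. These nitriles react much more sluggishly than similar cyanopyridine chemistry suggests, so expect little conversion in your buffer, and mostly single addition if you only add salt. Incubate 50 µM conjugate for 30 minutes at 25 °C in **300 mM NaCl, 0.5 M D-cysteine**, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. The salt effect may vary between proteins, so confirm that the conjugate gains 208 Da, showing two additions, before returning it to your cryoprobe buffer.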